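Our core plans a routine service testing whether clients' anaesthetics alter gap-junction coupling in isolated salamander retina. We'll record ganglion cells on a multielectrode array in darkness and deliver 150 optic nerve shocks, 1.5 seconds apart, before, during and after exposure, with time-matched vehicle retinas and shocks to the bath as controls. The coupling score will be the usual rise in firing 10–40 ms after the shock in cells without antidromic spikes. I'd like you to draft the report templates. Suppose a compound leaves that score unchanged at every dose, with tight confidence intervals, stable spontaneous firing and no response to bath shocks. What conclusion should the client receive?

The score rests on the idea that antidromic spikes spread through gap junctions and excite cells whose own axons were not stimulated. An unchanged score implies unchanged coupling only if that route produces the extra firing and the score falls when the junctions close.

Several explanations for a misleading null can be dismissed. Tight intervals exclude poor precision, time-matched vehicle retinas account for drift, and stable spontaneous firing argues against a large excitability change masking an effect. The absence of a response to bath shocks makes stray current an unlikely source.

None of these controls identifies the pathway from the nerve to the scored cells. A delay of 10–40 ms leaves ample time for chemical transmission, and a nerve shock would recruit any centrifugal fibres or intraretinal axon collaterals along with the ordinary ganglion cell axons. Isolating the retina does not immediately silence severed fibres. How much these routes contribute in salamander is uncertain, but either would require nerve stimulation and so pass the bath control. If they supplied most of the response, a compound could close gap junctions and still give exactly the stated result. Customary use of the score does not exclude this, and the error would recur in every negative report.

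Before the service opens, the core should therefore test whether an established gap-junction blocker, such as meclofenamic acid, reduces the score while antidromic spikes persist. Because such blockers have other actions, it should also test whether the response survives blockade of chemical transmission. Passing both would justify reporting no detectable change in functional coupling, within the stated intervals.

Until then, the template should read: “The compound did not measurably alter short-latency firing evoked by optic nerve stimulation at the concentrations tested. This response has not been shown to depend on gap junctions in our preparation, so an effect on coupling could have gone undetected.”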